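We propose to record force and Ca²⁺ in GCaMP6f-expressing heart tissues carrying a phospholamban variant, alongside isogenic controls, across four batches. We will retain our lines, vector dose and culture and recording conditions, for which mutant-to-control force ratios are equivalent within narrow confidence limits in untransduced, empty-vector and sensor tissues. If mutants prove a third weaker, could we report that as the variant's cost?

Review: A reporter expressed for weeks in every group raises the question of whether the baseline is still natural. One fluorescent histone used to follow the cell cycle can itself slow proliferation. Likewise, GCaMP6f can partly relieve phospholamban p.Arg14del disease, probably by binding Ca²⁺, while slightly weakening controls, and so conceal much of a force deficit.

To bias your estimate, though, the sensor or its vector must change the ratio between genotypes. Your narrow equivalence limits exclude a meaningful change for these very lines and conditions, which a merely nonsignificant difference would not do.

The conclusion would therefore stand for this model, and further arms are unnecessary. Record both signals from the same tissues as proposed, and report the deficit with a confidence interval that accounts for batch.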